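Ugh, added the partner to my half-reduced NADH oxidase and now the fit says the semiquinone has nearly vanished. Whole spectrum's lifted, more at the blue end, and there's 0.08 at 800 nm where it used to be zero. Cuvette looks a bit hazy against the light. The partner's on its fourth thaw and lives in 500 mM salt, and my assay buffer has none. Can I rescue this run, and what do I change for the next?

Your partner has most likely aggregated, helped by repeated thawing and the drop into salt-free buffer. Scattering raises the baseline most in the blue, and the fit can mistake that for a change in flavin species.

If the cuvette is still sealed, try spinning the sample anaerobically for 5 to 10 minutes at about 15,000 g and rescanning. Otherwise, refit with a scattering term proportional to wavelength to the power minus n, letting n vary up to 4. Anchor it at 750 to 850 nm, and treat the result as qualitative, since the soluble partner concentration is now unknown.

If the semiquinone is still missing, check the corrected 450 nm band. A rise suggests oxygen came in with the partner, although real electron transfer to it is also possible.

For the next run:

- Use a fresh aliquot, spin it, remeasure its concentration and make it anaerobic. Freeze single-use portions in future.
- Start with 150 mM salt in the assay buffer, and record the oxidase alone in that buffer too.
- First dilute the partner alone into 0, 150 and 300 mM salt, watching 340 and 800 nm for ten minutes. Choose the lowest salt that stays clear.

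If haze appears only with both proteins together, lower their concentrations or try 5 to 10% glycerol.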